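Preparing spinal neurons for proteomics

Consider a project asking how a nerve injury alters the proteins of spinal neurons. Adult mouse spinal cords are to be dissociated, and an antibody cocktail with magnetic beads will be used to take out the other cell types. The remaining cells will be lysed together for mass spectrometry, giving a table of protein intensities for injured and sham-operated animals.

A pooled lysate includes every cell the column misses. Adult brain preparations range, depending on the laboratory, from about 90% neurons to mixtures rich in endothelium or oligodendrocytes, so cord deserves its own trial run. Measure cell and protein yield, and compare vascular and glial transcripts with Map2 before and after separation.

Where all fall sharply, proceed unchanged. Where Cldn5 remains, CD31 beads are worth testing, although their benefit is unquantified. Where Olig2 remains, put an anti-O4 depletion ahead of the cocktail, which adds roughly 15 percentage points of purity in badly contaminated brain plus cord preparations.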